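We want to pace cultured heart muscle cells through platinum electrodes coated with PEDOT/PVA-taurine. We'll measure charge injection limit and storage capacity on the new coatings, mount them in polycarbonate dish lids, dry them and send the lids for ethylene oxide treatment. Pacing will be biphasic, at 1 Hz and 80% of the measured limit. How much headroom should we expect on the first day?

Best answer: Your margin is calculated against a capacity measured before the equipment is made ready for use. If preparation reduces that capacity, it spends some of the margin while the settings look as conservative as ever.

For you, preparation means drying and sterilising the lids. Evidence is sparse and the mechanism uncertain, but that combination tends to lower this coating's injection limit. You will probably have less than the apparent 20%, and possibly none. Electrode reactions could then harm the cells, and you might blame the pacing itself.

Get your baseline from a finished lid. Aerate it, rehydrate it fully in buffered saline and pulse it at your pacing phase width, since the loss may differ with pulse length. Find the current at which the final cathodic voltage, less the access step, is −0.6 V against Ag/AgCl. Do this even if storage capacity matches its original value, as it may at first. Take your 80% from this new current, and verify polarisation in the culture medium before pacing.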